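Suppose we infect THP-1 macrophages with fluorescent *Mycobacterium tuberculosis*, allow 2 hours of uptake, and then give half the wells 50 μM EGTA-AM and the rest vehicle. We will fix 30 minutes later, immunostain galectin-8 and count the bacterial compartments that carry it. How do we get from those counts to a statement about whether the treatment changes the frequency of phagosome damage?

Start from what produces a positive compartment. The phagosome membrane must be breached, exposing glycans to the cytosol, and galectin-8 must then gather there in a detectable amount.

Let N be the number of bacterial compartments examined, d the fraction that are damaged, and r the probability that a damaged one is labelled. Ignoring background, the expected positive count is N × d × r, so the positive fraction is:

f = d × r

Dividing one arm by the other gives:

f(treated) / f(vehicle) = [d(treated) / d(vehicle)] × [r(treated) / r(vehicle)]

The measured ratio therefore tracks damage as long as the treatment spares recruitment.

That condition fails in Mtb-infected human macrophages given 50 μM BAPTA-AM. This fast chelator suppresses the local Ca²⁺ signal that galectin-8 recruitment needs, driving r towards zero while phagosomes remain damaged. Such experiments require a co-stain, with damage read from galectin-3 in every arm.

Here the only chelator is 50 μM EGTA-AM. It binds Ca²⁺ more slowly, and in these cells both the local signal and galectin-8 recruitment survive it. The reason for changing markers is absent, and switching to galectin-3, which ordinarily labels fewer phagosomes, would cost sensitivity.

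The usual procedure follows:

1. Stain and image both arms identically, so that handling does not alter r.
2. Identify compartments in the bacterial channel, so that N does not depend on the damage marker.
3. Apply one galectin-8 threshold throughout, using damage-deficient Mtb ΔRD1 as a guide to background.
4. Divide the positive count by N for each arm of each independent infection.
5. Calculate the treated-to-vehicle ratio within each infection, and summarise it across infections with a confidence interval.

Use galectin-8 as planned, and report that ratio as the effect of EGTA-AM on detectable phagosome damage.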